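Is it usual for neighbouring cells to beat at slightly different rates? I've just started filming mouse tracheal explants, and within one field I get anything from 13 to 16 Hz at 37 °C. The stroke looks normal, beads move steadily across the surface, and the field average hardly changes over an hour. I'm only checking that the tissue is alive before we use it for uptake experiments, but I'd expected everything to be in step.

Yes, that's normal, and 13 to 16 Hz is a healthy range for mouse trachea at 37 °C. Each ciliated cell sets its own rate, influenced by its calcium and cyclic nucleotide levels and the load on its cilia. Neighbours share a general stroke direction, but their timing is only loosely coupled through the fluid. That's especially true in mouse trachea, where ciliated cells sit in patches separated by non-ciliated cells.

Steady bead movement is your best evidence, because it shows that the cilia are working together well enough to drive flow. With a normal stroke and a stable average too, your tissue passes, and you can go ahead with the uptake experiments.

A few habits will keep the check quick and comparable between explants:

- Let each piece settle at 37 °C for 10 to 15 minutes, since frequency is sensitive to temperature and handling.
- Film three or so fields away from the cut edges, and note the average frequency and whether beads move.
- Use a spare piece for the beads, or rinse them off well, if they could interfere with your uptake readout.
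- Take another short movie after the uptake incubation to show that the tissue stayed healthy throughout.

I'd only reject an explant for large motionless areas that had been beating, sloughing epithelium or a steadily falling frequency.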